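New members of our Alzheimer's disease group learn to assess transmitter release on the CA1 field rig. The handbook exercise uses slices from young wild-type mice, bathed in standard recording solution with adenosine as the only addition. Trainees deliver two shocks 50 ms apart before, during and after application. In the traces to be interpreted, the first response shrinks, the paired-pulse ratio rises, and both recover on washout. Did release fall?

Hastily calling this inconclusive would discard good evidence.

1. Check the exposure. Under amyloid β, a flat ratio can conceal altered release and calls for vesicle imaging. The proposed cause, resting receptor desensitization, is unreplicated, and related results vary between labs, so check it when using amyloid. These wild-type slices received only adenosine.
2. Divide mean second slope by mean first slope as usual, because averaging first limits noise.
3. Report support for reduced release, because the first response fell while the ratio rose. Recovery on washout argues against drift.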